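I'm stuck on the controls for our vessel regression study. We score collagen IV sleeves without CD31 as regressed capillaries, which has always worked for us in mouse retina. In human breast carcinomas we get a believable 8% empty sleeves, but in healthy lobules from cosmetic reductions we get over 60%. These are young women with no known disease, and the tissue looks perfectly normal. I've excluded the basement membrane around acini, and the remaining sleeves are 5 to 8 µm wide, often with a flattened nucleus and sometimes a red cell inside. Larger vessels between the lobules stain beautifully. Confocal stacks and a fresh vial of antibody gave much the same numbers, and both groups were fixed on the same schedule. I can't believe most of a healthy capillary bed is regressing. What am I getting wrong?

Most likely these are living capillaries whose CD31 you aren't detecting. Flattened nuclei and red cells suggest intact vessels. Normal lobular capillaries can express CD36 with little or no detectable CD31 or von Willebrand factor, while larger and tumor vessels stain well for CD31. This varies between labs, so check it in your tissue.

Stain an adjacent section for collagen IV, CD31 and CD36 with ERG or Ulex lectin, since pericytes and adipocytes also express CD36. Avoid relying on CD34, which also labels lobular fibroblasts. If the sleeves contain endothelium, try pH 9 heat retrieval, overnight primary incubation and, if needed, tyramide amplification, optimizing on lobular capillaries, though CD31 may stay undetectable. If ERG or Ulex is also negative, check PDGFR beta, since the nuclei could belong to surviving pericytes.

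Then rescore both groups, calling a sleeve empty only when it lacks endothelial staining for CD31, CD36 and ERG or Ulex. The tumors' 8% may fall too.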